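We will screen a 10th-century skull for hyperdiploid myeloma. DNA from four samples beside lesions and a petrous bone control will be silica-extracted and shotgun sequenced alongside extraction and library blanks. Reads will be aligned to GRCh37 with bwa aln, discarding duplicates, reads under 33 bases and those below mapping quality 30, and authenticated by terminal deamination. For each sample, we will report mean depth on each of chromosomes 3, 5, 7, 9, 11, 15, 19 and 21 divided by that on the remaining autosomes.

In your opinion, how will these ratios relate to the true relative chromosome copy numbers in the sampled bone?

Depth tracks copy number only if each chromosome yields retained reads equally well per copy, so the question is how departures from that compare with the signal. A trisomy raises the ratio to 1.5 in pure tumour DNA, but only to 1.05 if tumour supplies a tenth of the human DNA. In bone whose marrow has decayed, the fraction could easily be lower.

The technical differences are at least that large. Short ancient fragments often cannot be placed uniquely in repeats, so the mapping quality filter removes different proportions from different chromosomes. Chromosome 19 is both repeat-rich and GC-rich, making it especially sensitive to preservation and library bias. If mean depth uses full chromosome lengths, gaps in GRCh37 also lower it by roughly 15–30% on chromosomes 9, 15 and 21. Deeper sequencing, blanks and damage authentication correct none of this.

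The petrous sample can help, but the reported ratios do not use it. Count reads in uniquely mappable bins, correct each library for GC content, match fragment lengths, and then normalise each lesion sample to the petrous control. Use the scatter among other autosomes, and ideally unaffected bones, to set a detection limit.

As planned, the ratios will be systematically offset from true relative copy number, by a different amount for each chromosome. Diploid bone will depart from 1, and those departures can both mimic and hide a realistic myeloma gain.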